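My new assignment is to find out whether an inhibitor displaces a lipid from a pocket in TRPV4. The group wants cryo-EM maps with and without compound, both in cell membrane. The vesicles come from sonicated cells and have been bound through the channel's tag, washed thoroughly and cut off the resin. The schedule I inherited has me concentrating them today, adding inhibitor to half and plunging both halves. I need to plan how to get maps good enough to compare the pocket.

Nothing but a concentrator stands between resin and grid in this schedule. Such vesicles can image poorly despite thorough washing, probably because small leftovers add background, and telling lipid from inhibitor demands well-aligned particles. Before dividing the sample, I will run it over Superose 6, pool the void peak, and concentrate that for dosing and prompt freezing. The vesicles emerge unfractionated, ahead of smaller material, which can greatly improve contrast and distribution. Support for this is limited, so I will screen reserved eluate alongside at equal vesicle concentration and ice thickness.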